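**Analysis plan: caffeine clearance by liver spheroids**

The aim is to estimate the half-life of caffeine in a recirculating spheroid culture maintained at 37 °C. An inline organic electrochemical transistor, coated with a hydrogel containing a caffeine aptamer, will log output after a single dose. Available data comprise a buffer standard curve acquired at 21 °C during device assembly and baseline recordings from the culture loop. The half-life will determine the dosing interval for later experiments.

**Calibration.** The assembly curve will not be used to calculate clearance. Caffeine is neutral, and its signal depends on how far binding changes the aptamer's conformation. Warming can weaken, abolish or invert that signal while binding continues. Rapid clearance could then resemble no clearance or even accumulation, and baseline subtraction would not repair the error.

**Sensor qualification.** Because such behavior is not established for this aptamer, we will titrate it in cell-free medium at 21, 25, 30, 35, 37 and 39 °C. Each triplicate series will start from a stable baseline, allow about 15 minutes per concentration, and include a nonbinding strand. We will replace the aptamer if it lacks a reproducible dose response around 37 °C.

**Conversion.** Signed changes S from the inline device at 37 °C will be fitted to S = Smax·c/(K + c), giving the plateau Smax and apparent dissociation constant K. Unsaturated culture readings will become concentrations through c = K·S/(Smax − S).

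**Endpoint.** If ln(c) declines linearly over time with slope −k, we will report the half-life as ln(2)/k.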